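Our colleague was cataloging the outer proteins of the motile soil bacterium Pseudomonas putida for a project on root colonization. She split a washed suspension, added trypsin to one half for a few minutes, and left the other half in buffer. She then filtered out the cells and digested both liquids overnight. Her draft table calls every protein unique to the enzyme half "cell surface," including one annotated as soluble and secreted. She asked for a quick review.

Move the secreted protein to a separate category labeled "protease-dependent recovery," and classify every other hit as anchored, secreted or cytoplasmic before comparing the halves. The draft assumes that secretion would show equally in both. However, a protease can alter release or recovery, so a soluble exported protein may be missing from a short buffer incubation however long that liquid is later digested. Whether P. putida behaves this way needs checking. Immunoblot pellets and supernatants to follow the protein, and require independent evidence, such as staining of intact cells, before calling it surface-bound.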